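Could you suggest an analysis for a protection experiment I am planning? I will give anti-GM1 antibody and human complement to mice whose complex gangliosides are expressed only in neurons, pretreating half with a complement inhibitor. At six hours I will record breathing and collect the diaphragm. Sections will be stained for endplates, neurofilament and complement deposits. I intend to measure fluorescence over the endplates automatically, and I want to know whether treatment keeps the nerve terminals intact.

Keep automated intensity for complement, but judge the axons by shape. Their neurofilament is often in pieces yet still stained at six hours, and signal software can make an effective inhibitor appear inactive. Signal surviving in the pieces is the likely cause, though inconsistent staining, thresholds or small groups might be concealing a true reduction. Visual scoring detects the difference whichever is right.

1. Agree on definitions before any comparison, since judging by eye is subjective. A normal terminal has distinct, unbroken branches. Fragmented or missing staining is abnormal, even when intense.
2. Find endplates with bungarotoxin alone. A hundred or more per animal is a reasonable working number.
3. Classify every terminal with treatment concealed.
4. Work out 100 × normal ÷ total for each animal.
5. Verify similar antibody exposure across groups, and interpret the scores together with deposition and breathing. If those indicate injury, unchanged neurofilament signal is no reason to call the axons intact.

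Make percentage normal your primary outcome, and test it with animals as replicates.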